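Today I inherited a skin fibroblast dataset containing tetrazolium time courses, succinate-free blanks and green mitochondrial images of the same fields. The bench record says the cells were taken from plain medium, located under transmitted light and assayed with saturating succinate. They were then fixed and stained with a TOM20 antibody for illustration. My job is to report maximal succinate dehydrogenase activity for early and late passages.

Green mitochondria make me check the order of work, because loading MitoTracker Green before this assay can lower the rate. These images come from an antibody applied after the last reading, so the label cannot have affected the kinetics. I can analyse the recordings normally. I will fit each linear optical density trace at 570 nm, excluding the nucleus, subtract the blank slope, and divide by 26,478 M⁻¹ cm⁻¹ and the path length in centimetres. Then I will compare the passages, with no need for a different label or fresh cultures.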